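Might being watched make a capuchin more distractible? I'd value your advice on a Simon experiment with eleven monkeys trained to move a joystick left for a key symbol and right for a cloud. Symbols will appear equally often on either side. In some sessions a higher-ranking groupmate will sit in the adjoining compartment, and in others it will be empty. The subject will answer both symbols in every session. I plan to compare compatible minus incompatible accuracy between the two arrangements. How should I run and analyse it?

Your planned comparison is the right one. Trouble with an alone condition arises when a monkey is given half the task and has to let the other symbol pass. Capuchins trained solely on two choices keep responding, which holds accuracy at 50% on both trial types and cancels the effect. Labs' findings vary there, so people running half tasks need to look at their animals' withholding rates.

Your subjects answer both symbols throughout. A response on every trial is exactly what the task calls for, and accuracy depends on the direction chosen. Symbol position is free to help or hinder that choice, with or without a spectator. This is the ordinary Simon effect, which is a valid measure in capuchins.

Balance symbol and side within sessions, and counterbalance the order of watched and unwatched sessions across monkeys. Analyse trial accuracy in a binomial mixed model containing compatibility, audience and their interaction, with a random effect for subject. Start testing with the training they already have, and use the interaction to judge whether the onlooker changes spatial interference.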